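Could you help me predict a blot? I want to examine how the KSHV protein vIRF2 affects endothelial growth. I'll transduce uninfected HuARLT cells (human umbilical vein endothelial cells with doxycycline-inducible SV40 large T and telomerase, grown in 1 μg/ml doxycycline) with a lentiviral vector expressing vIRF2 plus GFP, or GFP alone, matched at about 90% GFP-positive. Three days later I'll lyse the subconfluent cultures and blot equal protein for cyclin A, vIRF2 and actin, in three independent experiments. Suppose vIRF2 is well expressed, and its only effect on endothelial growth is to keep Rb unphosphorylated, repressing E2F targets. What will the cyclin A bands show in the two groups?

Cyclin A is an E2F target, so in a normal endothelial cell, unphosphorylated Rb would shut down its transcription and the protein would decline. The prediction depends on whether Rb can still do that in these cells.

A HuARLT cell in doxycycline makes SV40 large T continuously. Large T binds the pocket of unphosphorylated Rb, as well as p107 and p130, and releases E2F. After transduction, vIRF2 accumulates over roughly a day or two and holds Rb unphosphorylated, which is exactly the form that large T captures. E2F stays active, and the subconfluent cell keeps entering S phase and making cyclin A. Brief washes before lysis are far too short to clear large T. Repression would require enough Rb to escape sequestration, which is unlikely when large T is abundant enough to drive growth.

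Immortalisation might also alter the cell's antiviral response to the vector or vIRF2. However, both groups receive matched transduction, and vIRF2 is assumed to affect growth only through Rb, so this is unlikely to separate the bands.

The cyclin A bands should therefore be strong and about equal in both groups, with even actin and vIRF2 present only in its own lanes. This would be a false negative for the growth effect. The better test is the same transduction in early-passage primary HUVECs, where vIRF2 should lower cyclin A, with phospho-Rb blotted alongside. Simply withdrawing doxycycline is a poor substitute, because the controls would also arrest and lose cyclin A.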